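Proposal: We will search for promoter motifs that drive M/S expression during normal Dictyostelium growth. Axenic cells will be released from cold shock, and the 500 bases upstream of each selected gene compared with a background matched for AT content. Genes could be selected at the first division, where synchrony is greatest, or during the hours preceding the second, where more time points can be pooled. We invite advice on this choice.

Review: Both options use a perturbed culture to learn about normal regulation, but they differ in how long the cells have had to recover, and in whether sampling precedes the event or coincides with it. Cells can complete a process soon after a shock without inducing its customary genes. Where they do induce them, the peak commonly comes before anything can be seen.

After cold release, few of the M/S markers of unperturbed Dictyostelium rise ahead of the first division. Cold shock is the likely reason, though that is untested. As that division finishes, at about 3 hours, ribosomal protein genes and other growth genes are peaking. The first option could therefore deliver a convincing motif for growth genes, which you would present as a mitotic element.

I recommend the second option. Take hourly samples for about 10 hours, and choose genes that peak at 5–7 hours and are significantly higher there than in the 3-hour growth sample. Don't try to rescue the first wave by moving back to 1 hour, since that set looks mitotic by annotation but misses much of the normal program. The timings are thinly supported, so fix your own by hypergeometric tests between each hour's peaking genes and cluster markers from unsynchronised cells. Pass the list to the motif search once you have confirmed that it rises before the second division, falls afterwards, and isn't mainly ribosomal.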